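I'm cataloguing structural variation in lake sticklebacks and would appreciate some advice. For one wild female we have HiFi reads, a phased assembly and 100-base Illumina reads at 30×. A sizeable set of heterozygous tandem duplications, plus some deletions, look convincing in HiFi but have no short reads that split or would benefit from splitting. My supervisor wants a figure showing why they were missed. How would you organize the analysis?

Plot junction distinctiveness against error-free junction coverage, with separate panels for deletions and duplications. Absent support alone cannot tell a reference-like junction from one that was sequenced badly.

Start with variants spaced 4 kb or more apart and make allele-specific consensuses extending 2 kb each way. Both axes depend on their accuracy, so keep those with just the expected event, no remaining haplotype variants and at least three closely agreeing spanning reads.

Horizontally, show the fraction of 100-base breakpoint-spanning windows whose alignment improves when only that variant is introduced into the reference. Vertically, show how many real Illumina reads map perfectly across the consensus breakpoint. Overlay supported variants as your baseline, expecting somewhat under 15 reads.

Points left of 0.3 have uninformative junctions. Points at 0.5 or beyond and far below baseline suggest poor sequencing, while those high on both axes call for checking alignment and caller settings.

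Unsupported human duplications mostly fall at the lower right, but that evidence is narrow and may not transfer to fish. Simulate 100-base reads at 30× from your assembly and see whether those points gain support.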